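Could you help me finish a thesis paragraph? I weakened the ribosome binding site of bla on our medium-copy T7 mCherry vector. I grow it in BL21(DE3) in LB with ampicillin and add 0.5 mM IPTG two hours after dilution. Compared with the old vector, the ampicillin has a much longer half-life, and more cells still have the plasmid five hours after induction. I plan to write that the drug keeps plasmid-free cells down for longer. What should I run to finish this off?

The usual move is to replicate the ampicillin cultures and cite the half-life, but that cannot identify the cause. Your edit also reduced the burden of making β-lactamase, which may matter even beside heavy mCherry production. You could get the same gain with no ampicillin at all.

Test that directly. Grow both vectors with and without ampicillin, each with and without IPTG. Plate at induction, every few hours, and overnight. Retention is selective colonies divided by plain-agar colonies. Try 20 µg/mL plates, confirming that they kill the host and recover both strains fully.

Then calculate new minus old retention in each medium. If the advantage narrows without ampicillin, selection has a role. If it holds, write that it is independent of selection and probably reflects lower marker burden, which you have not proved.

Also measure when the drug falls below the host's minimum inhibitory concentration. The half-life will not tell you reliably, and most of your induction may come afterwards. For now, present burden as your leading hypothesis and slower degradation as a separate observation.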